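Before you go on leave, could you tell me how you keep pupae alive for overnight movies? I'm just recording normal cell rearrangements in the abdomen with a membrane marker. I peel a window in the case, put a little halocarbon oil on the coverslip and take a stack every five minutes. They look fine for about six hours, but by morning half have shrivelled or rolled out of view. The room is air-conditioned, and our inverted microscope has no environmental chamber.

They're most likely drying out in the air conditioning, so the main thing is a humid chamber, plus a firmer mount to stop the rolling.

- Use a glass-bottom dish with a ring of wet filter paper around the inside wall, clear of the pupae. Close the lid and wrap it with Parafilm, leaving a couple of pinholes for air.
- Keep the window small and leave the remaining case as support. Discard any pupa you nick, since small wounds can kill hours later.
- Lay the window against a thin smear of halocarbon oil. Too much lets them slide and can block the anterior spiracles.
- Secure the case with narrow strips of double-sided tape, or brace it with dental wax on both sides, without squashing it.
- Start after head eversion, about 12 hours after puparium formation at 25°C, and allow 10 to 15 microns of spare stack for drift.

Five-minute intervals are usually fine at low laser power. Deflect any draught from the stage and log the overnight temperature, since cooling shifts focus and slows development.

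On the first night, mount several and leave a couple unimaged. If those also shrivel, look at humidity or dissection damage. If only the imaged ones suffer, reduce exposure or slice number. Keep them humid afterwards and check that they eclose, which is good evidence that you filmed normal development.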